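Mirin is used to reveal how many reversed DNA replication forks a cell degrades: inhibit the nuclease, and count the forks that reappear. Yet it also acts on another way of restarting replication, and may divert forks into reversal. The count can then overstate degradation.

Gadolinium is used to size a neuron's sodium leak: apply it, and see how much current vanishes. With calcium and magnesium lowered, an outward current probably vanishes too, hiding part of the leak. Both methods treat a blocker's total effect as the work of one process.

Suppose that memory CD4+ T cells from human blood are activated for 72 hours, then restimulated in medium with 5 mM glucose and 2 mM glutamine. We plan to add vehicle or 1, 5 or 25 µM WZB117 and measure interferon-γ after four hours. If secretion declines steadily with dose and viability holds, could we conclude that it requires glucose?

Three doses still amount to one blocker, and an unintended effect can grow with dose too.

| Blocker | Intended process | Second process | Likely error |
|---|---|---|---|
| Mirin | Fork degradation | Competing restart | Overestimate |
| Gadolinium | Inward leak | Outward current | Underestimate |
| WZB117 | Glucose import | Respiration | Overestimate, if respiration aids secretion |

The conclusion would be premature. In activated human CD4+ cells, WZB117 can lower oxygen consumption from 1 µM, probably off-target, but shuts down glycolysis only near 100 µM. None of the planned doses can be assumed selective. Laboratories report differing results, so verify this in your cells.

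Titrate 1–100 µM in glucose-free medium with glutamine, recording oxygen consumption for 25 minutes before adding 1 g/L glucose to measure acidification. Look for strongly reduced glycolysis with respiration and viability intact. The neurophysiologist can move to a voltage where interference seems minimal, but you may have no equivalent dose. If so, treat the drug as inhibiting both pathways, and test secretion by glucose withdrawal and add-back or by galactose substitution.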